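Antibody depletion is meant to reveal what a cell type does by taking it away. Yet clearing nearly all neutrophils from a mouse's blood barely slows the breakdown of an oxidation-sensitive implant, while disabling phagocyte oxidant production essentially stops it. Possibly the few neutrophils still arriving are enough.

A fluorescent reporter is meant to reveal every human cell grafted into a mouse brain. Some cells switch it off as they become neurons, so recording only from glowing cells may understate the graft's maturity. Both tools get credit for reaching cells that they miss.

**Exercise**

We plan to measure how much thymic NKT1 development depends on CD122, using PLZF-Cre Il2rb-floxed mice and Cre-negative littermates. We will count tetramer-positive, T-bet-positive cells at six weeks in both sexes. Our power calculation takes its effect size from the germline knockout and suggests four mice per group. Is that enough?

**Solution**

Borrowing that effect size assumes that a targeted removal is as thorough as lifelong absence. Whatever a tool misses can keep working, which shrinks the difference being sought. Undeleted thymocytes correspond to the surviving neutrophils, and, as in the graft, coverage changes with maturation. Here even deleted cells keep some receptor. Expect roughly normal counts, which extra mice would only turn into a more confident dismissal of CD122.

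PLZF-Cre deletes Il2rb late and incompletely, and this, with the leftover protein, probably explains why the germline defect fails to appear. Base the sample size on when protein is actually lost. In a pilot, genotype sorted cells at stages 0 to 3, or use a reporter within the floxed allele. At each stage, calculate residual CD122 from fluorescence as (deleted − background) / (stage-matched control − background). Power for a germline-sized effect only if most cells lose the protein before they need it, and include germline knockouts at four to six weeks.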